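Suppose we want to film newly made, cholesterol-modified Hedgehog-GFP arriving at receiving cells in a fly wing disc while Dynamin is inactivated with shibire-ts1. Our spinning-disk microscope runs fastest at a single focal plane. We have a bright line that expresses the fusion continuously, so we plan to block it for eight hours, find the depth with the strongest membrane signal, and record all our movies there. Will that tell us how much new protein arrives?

Think about where that bright line will send you. After the block, its receiving cells carry Hedgehog-GFP on their basal membranes, some discs more than others, with puncta higher up. You would naturally focus near the bottom. But protein whose expression begins with the block is mainly punctate, and shows no visible basal buildup even after a day. It reaches the receiving cells, yet your movie would miss the puncta overhead and undercount the delivery.

So we give up some speed for depth. Put the fusion under Gal80ts control, and give the producing cells wild-type Dynamin and a fluorescent marker. Move the larvae from 18°C to 32°C, which starts expression and the block together. At eight hours, mount the discs, keep them at 32°C, and take sections about 0.5 µm apart from the apical surface to the basal one. Uninduced discs show you the background, and unblocked discs show you ordinary delivery.

For our movies, then, every time point will be a complete stack of a newly induced disc.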